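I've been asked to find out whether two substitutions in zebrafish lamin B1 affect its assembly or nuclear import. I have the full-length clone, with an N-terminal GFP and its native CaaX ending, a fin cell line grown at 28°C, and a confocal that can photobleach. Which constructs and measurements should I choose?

Anything I see down the microscope will tell me that the protein stays put, without telling me what holds it. If there are two means to that end, breaking one may change very little. Mouse nerves do this with lidocaine: at a high dose they release a signalling peptide even without the two ion channels normally needed, because another route takes over.

My other route would be the farnesyl group added at the CaaX motif. It could keep a badly assembling mutant on the nuclear membrane, and I'd wrongly call the residue unimportant. This happens with a fly lamin mutant, though in fish it's only a suspicion.

The anchor could flatter both rim localization and photobleaching recovery, so doing both won't protect me. I'll make six constructs: wild type and both mutants, each with the motif intact and with its cysteine changed to serine. I'll score about 200 cells apiece at 24 and 48 hours, then bleach, always comparing with wild type in the same background and compartment. A defect appearing only without the anchor would suggest masking.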